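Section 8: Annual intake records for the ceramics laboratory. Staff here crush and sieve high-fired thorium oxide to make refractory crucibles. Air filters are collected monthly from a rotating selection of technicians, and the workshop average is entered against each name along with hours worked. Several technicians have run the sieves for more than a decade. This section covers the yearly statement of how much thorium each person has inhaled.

1. Verify coarse-dust sampler efficiency, similarity between colleagues and breathing rate, because errors here can understate intake severalfold.
2. Check long-serving staff independently, since filters don't measure what entered the body. Where the predicted signal is detectable above background, analyse repeated 24-hour urines by ICP-MS.
3. Subtract unexposed controls' excretion, because food contains thorium.
4. Divide by ICRP-modelled excretion for 1 Bq/day of slowly absorbed (Type S) dust over that person's service, giving intake in Bq/day.
5. Compare air records for those same years, since urine reflects accumulated exposure. Investigate persistent gaps and reassess individually.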